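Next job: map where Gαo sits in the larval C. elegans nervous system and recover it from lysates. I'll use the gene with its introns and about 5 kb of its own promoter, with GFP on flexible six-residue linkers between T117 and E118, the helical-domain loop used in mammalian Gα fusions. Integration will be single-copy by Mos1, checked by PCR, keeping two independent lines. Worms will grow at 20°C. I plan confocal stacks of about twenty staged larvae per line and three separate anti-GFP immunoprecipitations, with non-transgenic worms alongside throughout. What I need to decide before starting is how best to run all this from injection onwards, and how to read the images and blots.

Both readouts report GFP, so I need to ask when GFP would stop representing Gαo. With no fusion present, I would still see gut granule autofluorescence, and my blots could still show antibody chains and sticky proteins. The non-transgenic worms reveal those, and gut granules look little like a nerve ring. Cleaved GFP could give diffuse cellular signal, but enough to distort the map should show near 27 kDa on an input blot.

Could the intact fusion sit in the wrong place? Gαo needs its lipidated amino terminus for membrane attachment and its carboxyl terminus for receptor coupling. A flexibly linked insertion in the helical domain spares both, and the worm protein, GOA-1, is highly conserved, so I expect the site to transfer well. A single copy with introns and 5 kb of promoter also makes gross overexpression unlikely, although distant regulatory elements could be missing.

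I would therefore go ahead. I'll inject an unc-119 Mos1 landing strain with the targeting construct, transposase and co-injection markers, pick rescued animals lacking the array markers, verify both junctions and make two independent lines homozygous. Using a site off chromosome I makes it easy to cross into a goa-1 null, where correction of hyperactive movement and egg laying would confirm function. I'll image staged larvae at fixed settings, and lyse worms cold with protease inhibitors and mild detergent so that the membrane-bound protein is not spun away. Each blot will carry input, unbound and eluted fractions.

I expect a bright nerve ring, labelled nerve cords and outlined neuronal cell bodies, with some non-neuronal signal. Bright neuropil partly reflects densely packed membrane. Agreement between lines gives me the map, and a band near 67 kDa, enriched in eluates and absent from non-transgenic samples, shows recovery of intact Gαo–GFP.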